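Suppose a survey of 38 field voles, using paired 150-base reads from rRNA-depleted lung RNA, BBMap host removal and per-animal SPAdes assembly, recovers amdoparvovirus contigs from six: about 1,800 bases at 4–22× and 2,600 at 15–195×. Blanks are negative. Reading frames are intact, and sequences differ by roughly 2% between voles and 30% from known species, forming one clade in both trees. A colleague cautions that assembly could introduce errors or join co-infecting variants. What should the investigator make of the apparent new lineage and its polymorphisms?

A contig is a consensus of overlapping reads, so the question is whether those reads could yield this result without a new virus. Raw errors of roughly 0.1 to 1% mostly disappear in consensus and cannot create 30% divergence repeatedly in six separate assemblies with intact reading frames. Joining variants about 2% apart would merely produce a mosaic within the same lineage. A single contaminant should give nearly identical sequences and might appear in blanks.

A transcribed endogenous viral element could also survive host filtering. However, an old insertion would usually be widely shared and carry disrupted reading frames. Two intact, variable coding regions in a minority of animals favour a circulating virus.

The investigator should report a well-supported new amdoparvovirus lineage, based on partial genomes, with real variation between voles. A 2% difference means about 36 and 52 sites in the two contigs, far more than consensus error should supply. Individual calls near 4× coverage and linkage between distant variants need read inspection or amplicon confirmation if a conclusion rests on them, and formal species assignment needs the complete NS1 sequence. Neither qualification undermines the lineage.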